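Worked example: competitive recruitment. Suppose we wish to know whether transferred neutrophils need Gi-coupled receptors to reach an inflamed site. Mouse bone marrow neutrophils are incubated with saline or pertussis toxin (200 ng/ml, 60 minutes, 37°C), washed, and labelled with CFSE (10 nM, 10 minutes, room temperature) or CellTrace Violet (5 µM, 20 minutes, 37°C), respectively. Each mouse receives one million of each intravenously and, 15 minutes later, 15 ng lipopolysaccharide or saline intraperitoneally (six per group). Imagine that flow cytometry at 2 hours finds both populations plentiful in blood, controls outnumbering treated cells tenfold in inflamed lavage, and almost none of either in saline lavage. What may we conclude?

The cytometer counts fluorescent events, so the first question is whether those events are donor neutrophils. CFSE at 10 nM is a light label, and autofluorescent host cells could enter its gate and inflate the control count. The nearly empty saline lavage argues against resident macrophages doing so, although it cannot test newly recruited host neutrophils. To create the whole difference, however, these would have to supply about nine false events for every real one. That is unlikely when the labelled population can be distinguished from host neutrophils in blood, and inflamed lavage from a mouse given no labelled cells would confirm the gate.

The treated cells might instead be missing because the toxin or the heavier violet labelling harmed them. Yet they remain plentiful in blood, which argues against death, clearance or lost label on anything approaching a tenfold scale. CellTrace Violet at 5 µM is ordinarily well tolerated, so a dye swap would be expected to change little.

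If Gi signalling were dispensable, both populations would enter the same inflamed cavity in roughly their blood proportions. Instead, one is selectively excluded despite being available in the circulation.

The reasonable conclusion is that efficient recruitment of transferred neutrophils to the lipopolysaccharide-inflamed peritoneum at two hours depends largely on their own pertussis toxin-sensitive Gi signalling. The reduction is roughly 90% if blood numbers are equal, and should be reported as the lavage ratio divided by the blood ratio. The experiment does not identify the receptor or distinguish failed arrest from failed transmigration.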